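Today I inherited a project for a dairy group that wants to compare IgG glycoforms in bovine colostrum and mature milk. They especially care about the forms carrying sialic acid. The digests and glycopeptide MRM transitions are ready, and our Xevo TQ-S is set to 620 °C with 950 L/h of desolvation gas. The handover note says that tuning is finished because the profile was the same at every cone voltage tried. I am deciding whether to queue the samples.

That unchanging profile could hide sialic acid loss driven by heat and gas. I need a direct readout, F = D/(D + P), where P is a sialylated parent's area and D is its coeluting product missing one sialic acid, resolved from the native form. I will vary desolvation temperature, gas and capillary voltage factorially around a replicated center of 400 °C, 400 L/h and 3 kV, minimizing F while keeping adequate signal. Evidence beyond one peptide backbone is lacking, so I will test cone and offset against F too.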